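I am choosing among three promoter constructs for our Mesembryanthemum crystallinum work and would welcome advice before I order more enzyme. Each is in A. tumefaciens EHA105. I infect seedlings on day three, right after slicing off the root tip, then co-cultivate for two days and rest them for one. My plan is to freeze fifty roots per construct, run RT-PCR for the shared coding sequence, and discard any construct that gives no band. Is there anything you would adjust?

A quick run of that plan could have you discarding three working constructs. The roots may all come up blank simply because EHA105 gives no expression there that GUS staining can detect. In young ice plant seedlings, most expression is in the cotyledons. Slicing off the tip helps more seedlings become transformed, but it tells you nothing about which organ to sample.

Leave your infection as it is and change the harvest. At the end of the rest day, remove the cotyledon pairs, blot them and freeze them straight away. Do not add hypocotyls or roots for bulk, as they would probably weaken the signal. Divide your target tissue mass by the mass of one pair to get the seedlings per pool, keeping within column capacity.

Support for this distribution is narrow, and promoters differ, so stain whole seedlings infected in parallel with intron-containing GUS, ideally under each promoter. Include a plant reference, a no-RT reaction and a plasmid control. If a construct gives no band, consult those stains before dropping it.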